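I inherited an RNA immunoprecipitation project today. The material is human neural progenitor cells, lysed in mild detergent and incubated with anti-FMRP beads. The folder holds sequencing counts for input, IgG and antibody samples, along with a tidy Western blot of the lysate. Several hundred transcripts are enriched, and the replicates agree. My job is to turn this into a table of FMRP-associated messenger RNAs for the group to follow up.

These counts arise when an antibody collects native proteins and we sequence whatever RNA comes along. Nothing in a read tells me which protein carried it. If the antibody also grabs FXR1 or FXR2, their cargo enters my FMRP table. IgG would miss that, and our Western only tested denatured protein.

I will compare the antibody's target region across the family, then blot input, IgG and bead fractions selectively for all three proteins. A blank input is no reason to skip one, since precipitation concentrates it.

These relatives also associate with FMRP, so the deciding experiment is an identical pulldown from FMR1-knockout cells. A knockdown would leave some bait behind. If the relatives and a transcript drop out of the pulldown while staying in the input, that transcript's recovery depends on FMRP. If they persist above IgG, I will mark its carrier as unresolved and find an antibody validated by knockout IP. I will also compare FXR1 and FXR2 between inputs, because any increase in the knockout could exaggerate normal cross-capture.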